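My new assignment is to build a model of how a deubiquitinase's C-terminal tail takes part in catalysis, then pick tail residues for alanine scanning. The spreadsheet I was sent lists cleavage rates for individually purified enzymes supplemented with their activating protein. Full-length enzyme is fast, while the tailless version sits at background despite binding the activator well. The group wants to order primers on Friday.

The whole model assumes that catalysis needs the tail. Do I know that? The tailless protein was made without its activator. If the activator also guards against aggregation, this construct might have been damaged before they met and still bind. Intact enzyme might escape because its tail recruits the activator, so that control cannot reassure me.

Before choosing residues, I need tailless and intact enzyme each co-expressed with activator. I'll purify through an N-terminal enzyme tag, gel filter, and measure both components. I'll run them beside the mixed samples with activator saturating, normalizing rates per enzyme to the matching intact preparation. My blanks will be activator alone and a co-expressed active-site mutant.

If co-expression restores cleavage, an essential catalytic role is out, and I should propose assembly experiments instead. I would also measure kinetics, since rescue might be partial. If a clean, unaggregated complex remains inactive, the scan is justified. There is little precedent to tell me which to expect, so the primers must wait.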